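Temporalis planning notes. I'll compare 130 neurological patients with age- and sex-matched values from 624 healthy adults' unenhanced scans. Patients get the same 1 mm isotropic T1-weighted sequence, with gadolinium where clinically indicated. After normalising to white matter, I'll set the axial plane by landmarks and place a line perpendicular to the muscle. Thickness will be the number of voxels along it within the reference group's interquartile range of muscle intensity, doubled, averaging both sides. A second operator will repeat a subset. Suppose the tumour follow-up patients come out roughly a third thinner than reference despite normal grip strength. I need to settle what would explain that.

If this deficit proved false despite perfect agreement between operators, I would look for a step both perform identically. The intensity window is one. Doubling the count recovers thickness only if half the patient's muscle voxels fall within the reference interquartile range, and tumour follow-up patients will almost all have received gadolinium.

Could bright vessels and fascia shift the apparent edges? Perhaps by a fraction of a voxel, but a third of the muscle is roughly 2 to 3 mm. The larger problem is that muscle itself enhances, while white matter behind its blood-brain barrier barely does. Normalisation therefore preserves the brightening, and muscle voxels rise out of my window. For a roughly normal distribution, a shift of one standard deviation cuts the captured fraction from 50% to about 33%, which reads as a third thinner. Enhancement of roughly 10 to 20% could readily do that.

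Real wasting from steroids, surgery or radiotherapy is possible, and normal grip does not exclude local atrophy. Still, preserved strength argues against generalised loss on this scale, and the artefact needs no wasting at all.

My likeliest explanation is that gadolinium makes me undercount normal muscle. I would run the method on pre- and post-contrast scans from the same session, expecting the deficit to appear only after injection. For the study, I would use pre-contrast images or measure between anatomical borders in both groups, after checking that measure on the paired scans. Only a deficit surviving that would count as thinning.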